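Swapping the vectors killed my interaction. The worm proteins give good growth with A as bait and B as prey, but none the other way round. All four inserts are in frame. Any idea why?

Most likely, one fusion is blocking the binding surface or holding it in an unhelpful position. Interactions that work in only one orientation are common in two-hybrid, so this doesn't cancel your positive. I'd consider these causes, in order:

1. The fusion geometry is wrong. Try moving the fused domain to the other end, adding a flexible linker of 10 to 15 residues, or using just the binding domain.

2. B as bait or A as prey is unstable, poorly expressed or toxic. Blot for both tags alongside the working pair, and look for small colonies on −Leu/−Trp. Trimming the protein often helps.

3. B as bait represses the reporter or reaches the nucleus poorly. See whether it works with a known partner, and remove any repressor or membrane-spanning region.

4. The original growth is autoactivation by A. If you haven't already, test bait A with empty prey vector, and prey B with empty bait vector. If A grows alone, titrate 3-AT or truncate it.

Do that last check first, since it could change your conclusion. In the same run, spot the swapped pair on −His with 0, 1 and 3 mM 3-AT for five days to catch a weak signal. If the controls are clean, I'd report the working orientation and confirm by co-IP or pull-down rather than rebuild the swap.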